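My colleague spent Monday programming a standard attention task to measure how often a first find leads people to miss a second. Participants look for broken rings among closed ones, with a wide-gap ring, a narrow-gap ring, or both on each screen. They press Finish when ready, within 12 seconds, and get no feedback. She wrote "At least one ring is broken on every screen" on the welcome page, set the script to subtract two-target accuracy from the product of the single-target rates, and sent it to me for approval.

An estimate from this version would probably overstate the harm done by a first find. Her welcome page keeps empty-handed participants searching, which boosts detection of lone narrow gaps, but gives nobody a reason to continue after one ring. The product rises while success on pairs stays about level. I recommended "Screens may have zero, one or two broken rings," with Finish available before any click. How much this changes her estimate is uncertain. She should check in a pilot that people who find nothing are willing to finish before the deadline.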